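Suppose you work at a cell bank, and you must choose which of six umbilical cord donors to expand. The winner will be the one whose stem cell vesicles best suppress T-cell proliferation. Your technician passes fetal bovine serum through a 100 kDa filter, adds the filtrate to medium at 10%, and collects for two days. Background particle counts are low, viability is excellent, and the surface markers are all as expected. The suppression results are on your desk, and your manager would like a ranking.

Notice that the cells were fed the filtrate. That membrane withholds most serum protein, growth factors included, so even at 10%, healthy-looking cells can lose growth and immunomodulatory activity. Your ranking might reflect who tolerates deprivation. Before choosing, collect again using serum precipitated with polyethylene glycol (PEG). Combine four volumes of serum with one of sterile 50% w/v PEG 6000, chill overnight at 4°C, spin at 1,500 × g for half an hour, and feed the sterile-filtered supernatant at 5%. Evidence is limited, so check each donor's growth against matched untreated serum, and test PEG alone and processed cell-free medium on the T cells.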